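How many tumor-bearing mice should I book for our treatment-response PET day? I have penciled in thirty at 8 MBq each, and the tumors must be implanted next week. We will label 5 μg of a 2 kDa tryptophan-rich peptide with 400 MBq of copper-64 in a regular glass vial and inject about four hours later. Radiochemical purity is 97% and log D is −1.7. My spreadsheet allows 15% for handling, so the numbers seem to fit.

Your present preparation justifies booking seven mice at most. Hydrophobic residues can leave more than 80% of a 5 μg batch on the glass, and neither high purity nor negative log D rules that out. Starting activity × recovery × purity × decay gives 400 × 0.2 × 0.97 × 0.80, or 62 MBq. Thirty mice require nearly 80% recovery.

Because the loss estimate is only weakly supported, measure yours before implanting. Rehearse the labeling with 5, 15 and 30 μg in silanized vials and include your regular vial. Assay the removed liquid and the empty vials, taking recovery as decay-corrected removed activity over starting activity. Do not assume the new vials release everything.

Raising the peptide to 15 μg gives 7.5 nmol, or about 53 GBq/μmol at labeling. Carrier need not weaken the signal, since tumor uptake can peak at intermediate molar activity, but locate that range with a pilot biodistribution. Keep injected peptide mass consistent across treatment groups. Finally, confirm a full-scale batch and divide its usable MBq by eight, leaving some reserve, to set your booking.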